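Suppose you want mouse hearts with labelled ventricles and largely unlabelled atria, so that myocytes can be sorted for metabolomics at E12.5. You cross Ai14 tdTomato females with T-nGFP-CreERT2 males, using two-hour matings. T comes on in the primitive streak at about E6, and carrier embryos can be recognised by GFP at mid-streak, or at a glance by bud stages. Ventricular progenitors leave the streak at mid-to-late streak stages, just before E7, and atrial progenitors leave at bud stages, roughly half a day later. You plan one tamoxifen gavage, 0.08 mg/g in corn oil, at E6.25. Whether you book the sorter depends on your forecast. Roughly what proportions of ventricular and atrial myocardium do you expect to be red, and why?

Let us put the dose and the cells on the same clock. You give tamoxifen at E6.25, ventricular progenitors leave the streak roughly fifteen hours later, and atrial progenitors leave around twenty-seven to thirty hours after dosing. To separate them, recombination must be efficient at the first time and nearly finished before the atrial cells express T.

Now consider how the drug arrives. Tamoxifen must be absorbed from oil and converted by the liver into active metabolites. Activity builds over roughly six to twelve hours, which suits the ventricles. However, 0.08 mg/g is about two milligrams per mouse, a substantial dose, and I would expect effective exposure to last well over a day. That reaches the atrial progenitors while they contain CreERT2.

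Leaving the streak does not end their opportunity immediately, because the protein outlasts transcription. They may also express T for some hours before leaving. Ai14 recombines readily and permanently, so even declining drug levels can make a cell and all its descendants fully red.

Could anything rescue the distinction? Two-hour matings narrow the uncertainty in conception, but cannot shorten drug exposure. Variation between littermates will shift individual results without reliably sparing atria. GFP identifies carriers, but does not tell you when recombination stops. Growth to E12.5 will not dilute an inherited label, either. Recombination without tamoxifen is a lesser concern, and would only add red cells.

So both cohorts meet the drug, but does that make them equally likely to recombine? Tamoxifen can only activate the CreERT2 that a cell has made. The ventricular cells leave within a day of T first appearing, giving them little time to accumulate it, whereas the atrial cells leave a well-established streak.

Here the GFP is informative after all, since it reports the same driver. It is easier to see at bud stages than at mid-streak. Some of that could reflect cell number, but it suggests that expression rises between the two departures. With drug available throughout, I would expect the amount of enzyme to be limiting, and the early cohort to be labelled poorly despite being closer to the dose. Brightness judged by eye cannot be converted into a recombination rate, so any percentages are estimates.

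I expect a large majority of atrial myocardium to be red, around four fifths, against perhaps a quarter to a half of ventricular myocardium. Do not book the sorter for this design. Sections from one E12.5 litter would establish the actual gap. I am very confident that the atria will not be spared, and reasonably confident that they will be substantially redder than the ventricles.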